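A bleached spot in a nucleus refills quickly when fluorescent influenza polymerase carries the mutation F363A. The mutation prevents binding to RNA caps, but another that does so leaves mobility normal. F363A also loosens contact with host RNA polymerase II, which probably explains part of its speed. A mutant can thus owe its behaviour to damage nobody intended.

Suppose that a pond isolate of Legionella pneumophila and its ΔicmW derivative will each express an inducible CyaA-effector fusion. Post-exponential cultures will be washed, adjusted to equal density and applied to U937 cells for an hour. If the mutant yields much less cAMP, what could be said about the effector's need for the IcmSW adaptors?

Again a single lesion is being read as a single loss, when members of a complex commonly support one another. Adaptor assistance is the intended loss, like cap binding. The unintended one could be DotL, the exporter's coupling protein. Cells lacking IcmW's partner, IcmS, degrade it on entering stationary phase, depressing export generally. Whether this ΔicmW strain does so needs checking, but it would make dependence look greater than it is, even in phase-matched cultures.

The result would therefore be inconclusive. Follow DotL by hourly immunoblots in both strains. Since Dot/Icm secretion operates during exponential growth, induce early in that phase for about 2.5 hours and harvest late in it, before any decline. A defect that remains, while adaptor-independent RalF is exported normally, would support dependence.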